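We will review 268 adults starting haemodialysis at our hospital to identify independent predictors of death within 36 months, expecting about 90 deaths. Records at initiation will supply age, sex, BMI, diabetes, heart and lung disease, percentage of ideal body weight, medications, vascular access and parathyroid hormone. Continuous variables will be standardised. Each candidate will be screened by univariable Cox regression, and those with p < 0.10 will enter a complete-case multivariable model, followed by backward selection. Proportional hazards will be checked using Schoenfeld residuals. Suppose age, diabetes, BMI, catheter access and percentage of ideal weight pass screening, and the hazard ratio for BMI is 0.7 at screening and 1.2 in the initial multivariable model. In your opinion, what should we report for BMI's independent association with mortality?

Your multivariable coefficient responds only to the variation in BMI left after the other predictors are held fixed. Age and diabetes usually correlate modestly with BMI. Even a correlation of 0.4 would inflate its standard error by only about 9%, so they may confound the association but shouldn't make it unstable.

Percentage of ideal weight is different. It divides weight by a function of height and usually sex, so it is nearly BMI rescaled, with a likely correlation of 0.95 or higher. Holding it fixed leaves mostly sex, height and quirks of the formula. With 90 deaths, the standard error of the log hazard ratio per standard deviation is roughly 0.11 for BMI alone, rising to roughly 0.35 to 0.75 at correlations of 0.95 to 0.99. At best, the interval around 1.2 would be about 0.6 to 2.4. You could easily see this reversal if higher BMI carried no harm at all, or were protective. Standardising won't help, and backward selection may keep either measure almost arbitrarily.

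I wouldn't report 1.2 as BMI's independent association, and 0.7 should appear only as the unadjusted estimate. Specify BMI as your single body-size measure now, drop percentage of ideal weight, and refit with age, diabetes, catheter access and other clinically chosen confounders. Report that hazard ratio with its confidence interval, and substitute percentage of ideal weight in a separate sensitivity model. I'd expect a value below 1, perhaps weaker than 0.7, but only the refit can supply it.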